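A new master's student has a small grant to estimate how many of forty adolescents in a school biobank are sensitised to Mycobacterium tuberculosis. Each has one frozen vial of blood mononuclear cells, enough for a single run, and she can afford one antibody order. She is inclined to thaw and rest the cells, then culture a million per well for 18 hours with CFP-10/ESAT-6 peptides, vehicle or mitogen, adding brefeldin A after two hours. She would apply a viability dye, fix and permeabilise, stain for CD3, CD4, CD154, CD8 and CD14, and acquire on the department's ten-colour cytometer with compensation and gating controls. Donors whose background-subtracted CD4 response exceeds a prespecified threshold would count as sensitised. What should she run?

CD154 is a good marker of recently stimulated CD4 cells, but this plan asks it to identify rare cells on its own. That works best when the response is large relative to background, or when surface staining picks out newly exported protein. After permeabilisation, the antibody also reaches stored CD154 and whatever has accumulated through nonspecific activation during sixteen hours in brefeldin A. Responses to CFP-10 and ESAT-6 may amount to only a few hundredths of a percent of CD4 cells, so the background could equal or exceed the signal. Subtracting the vehicle value removes its average contribution but leaves its noise, risking misclassification of modest responders, although results with CD154 alone differ between laboratories. How high that background will be is uncertain, and there are no second vials with which to recover.

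Brefeldin A would undermine surface detection of CD154, but staining after permeabilisation avoids that problem. BCG vaccination should not confuse the result, because the vaccine lacks both antigens. Resting, viability staining and CD14 exclusion address much of the artefact from thawing, while mitogen identifies samples unable to respond. Compensation and gating controls, however, cannot distinguish real background CD154 from peptide-induced CD154.

Requiring a cytokine in the same cell would make that distinction much cleaner, since unstimulated cells rarely express both. Interferon gamma is the natural partner for these antigens, although it will miss the occasional donor whose cells make only other cytokines. The planned culture already traps it, and the cytometer has channels to spare.

She should keep the culture protocol and add an interferon gamma antibody on a bright fluorochrome to her single order. Sensitisation should be defined in advance on CD4 cells positive for both CD154 and interferon gamma, for example at least 0.01 percent after subtraction, three times the vehicle frequency and ten events, with inadequate samples reported as indeterminate.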